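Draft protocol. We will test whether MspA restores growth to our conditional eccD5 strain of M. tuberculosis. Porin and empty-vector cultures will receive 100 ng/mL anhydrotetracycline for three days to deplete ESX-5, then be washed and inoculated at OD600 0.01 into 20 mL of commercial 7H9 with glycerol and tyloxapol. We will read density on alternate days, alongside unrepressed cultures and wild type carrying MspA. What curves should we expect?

Comments. This design makes a damaged cell more permeable while keeping a broth formulated for healthy ones. A channel lets in more than the nutrients you intend, and ingredients that normal cells handle easily may then become a burden.

Here MspA probably admits trace metals that cells with imperfect ESX-5 activity cannot detoxify. Although that explanation is unproven, you should expect a long lag and only partial rescue, which would lead you to underrate the porin. The unrepressed porin strain can lag too, while wild type with MspA will grow normally and give no warning.

The copper and the zinc in 7H9 are each enough to inhibit this strain, whereas its iron is tolerated. Please revise as follows.

1. Assemble the base from individual ingredients, with 0.5% glycerol and 0.01% tyloxapol, adding no copper, zinc, iron, albumin or Tween.
2. Expect slower growth throughout, and compare strains only within this medium. If growth is too poor, restore 40 mg/L ferric ammonium citrate.
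3. Check that the unrepressed porin strain keeps pace with its empty-vector counterpart.
4. With copper and zinc still omitted, look for the repressed porin strain to match the unrepressed controls while the repressed empty-vector strain stays inhibited.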